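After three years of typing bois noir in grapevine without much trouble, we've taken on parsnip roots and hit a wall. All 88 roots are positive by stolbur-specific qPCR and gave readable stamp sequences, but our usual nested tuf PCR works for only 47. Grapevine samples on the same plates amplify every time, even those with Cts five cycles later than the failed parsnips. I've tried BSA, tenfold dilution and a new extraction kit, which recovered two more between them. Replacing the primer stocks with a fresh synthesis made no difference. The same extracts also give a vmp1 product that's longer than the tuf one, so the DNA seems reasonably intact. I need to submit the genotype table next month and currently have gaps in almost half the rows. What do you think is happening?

I suspect your tuf primers, possibly a mismatch with a variant in the parsnips, which a fresh synthesis would simply reproduce. Weaker grapevine samples amplify and the longer vmp1 product works, which argues strongly against low titre, degradation or inhibition.

1. Order fusAF1, fusAF2 and tufBR1 now. Run fusAF1/tufBR1 on the original extracts, then a semi-nested round with fusAF2/tufBR1. In beet taproots, this recovers most of the many infections that Tuf1f/Tuf1r followed by fTufAy/rTufAy can miss. The reason is uncertain and parsnip may differ, so try six failures, two working parsnips and a grapevine control first, choosing annealing temperatures with a gradient on the control. If it works, run all the weak and negative samples.

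2. Meanwhile, compare the stamp and vmp1 types of the successes and failures. If the failures cluster, that strongly supports a distinct lineage, though shared types wouldn't exclude one. Align your four current primers against tuf from the closest available strains, especially the 3′ ends.

3. Call types by sequence, trimmed to the fTufAy/rTufAy region, since HpaII alone can pass tuf-d off as tuf-b. If you use RFLP, add a separate TaiI digest at 65 °C, with tuf-a, tuf-b and tuf-d references amplified with the same primers, as the product lengths differ.

4. If the switch fails, run your usual outer and inner pairs separately on that test panel for 40 cycles, plus both semi-nested combinations, also annealing about 3 and 6 °C lower. The universal tuf barcoding primers are a good independent test, but their short product may miss some typing positions. You could also design a pair outside your outer sites from 'Ca. Phytoplasma solani' genomes, sequence the product in both directions, then move any mismatched primer or add a degenerate base.

If nothing amplifies, sequence 16S from a few failures to check whether you have a related phytoplasma that your other assays also detect. Retype a handful of the 47 successes with the new primers too, because the old ones could have hidden mixed infections.

Report how many samples each system typed. Should gaps remain, submit stamp and your vmp1 results, with tuf marked as "not amplified" and the primers listed. Keep those rows in, and avoid estimating tuf frequencies from the 47 alone, since the gaps probably aren't random.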